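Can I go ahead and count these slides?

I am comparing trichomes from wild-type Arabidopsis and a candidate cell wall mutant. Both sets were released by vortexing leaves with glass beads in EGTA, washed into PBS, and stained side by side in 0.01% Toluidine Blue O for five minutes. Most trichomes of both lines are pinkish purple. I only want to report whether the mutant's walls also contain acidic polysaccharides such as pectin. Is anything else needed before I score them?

A quick count can wrongly label pectin-containing trichomes as negative when they have been released by gentle stirring. Such cells take up Toluidine Blue O slowly, presumably because their walls are undamaged, and they should be left in it for about an hour. Both of your lines were vortexed with beads, however. Five minutes is the normal time for that material, and your slides have colored as expected, so go ahead and score them.

Use bright field with the same illumination for both genotypes. Work across each slide systematically, counting pinkish purple trichomes as positive and listing faint and colorless ones separately. A brief rinse and a fresh mount in buffer will help if free dye obscures the walls. There is no reason to repeat the work with a long incubation.

You can report that both lines stain for acidic polysaccharides, consistent with pectin being present. State the isolation procedure and staining time with the counts. Keep the claim qualitative, since similar color does not establish equal amounts of pectin.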